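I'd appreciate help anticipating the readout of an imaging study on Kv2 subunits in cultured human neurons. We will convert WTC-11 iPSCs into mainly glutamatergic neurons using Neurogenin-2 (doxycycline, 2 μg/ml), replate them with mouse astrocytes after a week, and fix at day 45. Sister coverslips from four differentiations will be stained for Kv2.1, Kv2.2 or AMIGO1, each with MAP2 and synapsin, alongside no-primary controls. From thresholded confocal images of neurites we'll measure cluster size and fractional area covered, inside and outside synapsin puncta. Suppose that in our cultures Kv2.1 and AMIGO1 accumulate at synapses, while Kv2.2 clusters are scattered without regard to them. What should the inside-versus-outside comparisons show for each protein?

Thresholding synapsin divides the neurite area into synaptic and nonsynaptic regions. Fractional coverage is the channel-positive area in each region divided by that region's total area, so it corrects for synapses occupying only a small part of the image. A protein that accumulates at synapses covers more of the inside region, whereas one scattered independently covers both about equally. Cluster size is a separate property, because accumulation can come from more clusters, larger clusters or both.

You might wonder whether Neurogenin-2 induction or the WTC-11 background produces an unusual distribution. That would matter when extending the findings to other human neurons, but it cannot change this comparison. Your premise already describes these cultures, and the inside and outside measurements come from the same cells.

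For Kv2.1 and AMIGO1, expect clearly greater fractional coverage inside synapsin puncta, giving inside-to-outside ratios above one across the four differentiations. Their clusters will also measure larger inside if the extra protein expands or merges them, although enrichment does not require that. Matching patterns would fit AMIGO1's role as a Kv2 auxiliary subunit.

For Kv2.2, expect a coverage ratio near one and similar cluster sizes inside and outside, with size assigned in the same way in both regions. Some Kv2.2 will overlap synapsin by chance, in proportion to the area that synapsin occupies. The readout should therefore be synaptic enrichment of Kv2.1 and AMIGO1, with neither enrichment nor exclusion of Kv2.2.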